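Anyone counting coral algae in formalin would suppose that a viability dye is pointless, since every cell is now dead. Reportedly, though, cells fixed alive still exclude trypan blue, and those that died earlier turn blue. The explanation is unknown, but evidence of life can evidently last longer than life itself.

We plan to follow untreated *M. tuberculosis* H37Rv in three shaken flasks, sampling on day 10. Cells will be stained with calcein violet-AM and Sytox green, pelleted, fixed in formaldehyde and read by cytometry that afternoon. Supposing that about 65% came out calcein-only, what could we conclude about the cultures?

A killing step before the readout makes an easy scapegoat, even when it leaves the detected difference intact. Our calcein-only cells correspond to the algae that stay unstained. Blaming the missing 35% on formaldehyde would lead us to call these cultures unchanged, and miss their ageing.

Exponential H37Rv reads about 90–95% calcein-only and 0–5% Sytox-only even after fixation. A value of 65% fits an older culture, although the benchmarks come from one laboratory. To interpret it:

1. Reverse the order used for algae. Stain for an hour at 37°C, then pellet and fix in 4% formaldehyde for 30 minutes, with validated inactivation.
2. Run an exponential culture alongside, and draw the Sytox boundary around its stained live cluster.
3. Locate the missing cells. If they are double-positive, with Sytox-only near 5%, attribute the shift to age. Do not score them as dead, since colony counts stay high.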